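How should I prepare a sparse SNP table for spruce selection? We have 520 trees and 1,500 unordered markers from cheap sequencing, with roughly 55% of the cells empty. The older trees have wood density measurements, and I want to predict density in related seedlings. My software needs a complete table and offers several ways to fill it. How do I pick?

People usually hide known genotypes and fall back on means when recovery R² is near zero. That can discard a useful imputer, because prediction combines weak information from many markers. The advantage over means is often largest in sparse tables, where recovery is poorest.

Make two tables covering all your trees, one with means and one with continuous random forest imputations based on genotypes alone. Cross-validate density prediction repeatedly, giving both the same splits, and take the higher predictive correlation. Check within provenances as well. Experience is mainly with cereals, so spruce may gain nothing.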